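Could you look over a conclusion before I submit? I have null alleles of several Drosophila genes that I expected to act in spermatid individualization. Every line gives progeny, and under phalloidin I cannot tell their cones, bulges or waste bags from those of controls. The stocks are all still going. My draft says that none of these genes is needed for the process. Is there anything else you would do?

Yes, I would put every one of those lines through transmission electron microscopy. A male can pass all your tests while roughly half his cysts fail to individualize, because the others provide sperm and moving cones do not guarantee separated cells. Little is known about how frequently that happens, and sections will tell you whether it has happened to you.

First, decide how close to controls a line must be to count as normal. Then fix testes from mutants and matched controls at two to four days old and cut cross-sections. Two or three testes may expose a large defect, but excluding a small one takes more. If n independent cysts are all sound, the 95% upper limit on failure is about 3/n. Spread your sample over several males, never count a cyst twice, and treat that limit as optimistic.

Stage carefully, or you will mistake youth for failure. Use centrally placed cysts whose mitochondrial derivatives have differentiated and whose major derivative is dense. That density appears before individualization, so find out how many unfinished cysts your rules accept in controls.

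Most importantly, judge each cyst on two separate counts. For enclosure, expect 64 membranes, each holding one axoneme with its derivatives, and mark pooled axonemes as failure. For clearance, look for large fingers of cytoplasm, even in properly enclosed cells. Active effector caspase left behind the bulge supports a clearance defect in lines that stain at all. Report both fractions per male, and require both to meet your margin.

Also check mitochondrial differentiation and axonemal tubulin polyglycylation, since trouble there could make any failure secondary. A partly defective null shows that its gene contributes without being essential, and double mutants could reveal overlap among your genes.

If you must submit now, write, "Males are fertile and cone movement appears normal," and leave each gene's requirement undecided.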